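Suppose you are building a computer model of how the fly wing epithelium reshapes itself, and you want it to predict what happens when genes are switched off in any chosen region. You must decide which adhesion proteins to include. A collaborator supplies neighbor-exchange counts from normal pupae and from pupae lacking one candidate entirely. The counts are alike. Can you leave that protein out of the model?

Think of a tug-of-war. Weaken both teams equally and the outcome may stay the same, but weaken just one and it can reverse. Competing junctions may behave likewise. Your collaborator's counts therefore fit both a model that ignores the protein and one that responds to differences between neighbors, yet those models disagree about regional loss.

To choose, ask for small, marked FLP/FRT clones of the same allele. Then, crucially, sort the filmed quartets by where the mutant cells sit. Are they parting, joining, or bordering the quartet? Is one member of the pair mutant, or both? Lump these together and a strong effect can fade away.

When normal exchange is over, calculate the fraction in each category that kept the old junction, stalled, or sorted wrongly. Compare it with wild-type quartets in that wing and with wholly mutant wings.

If particular mixtures fail, keep the protein and make your model reproduce that pattern. If all are well sampled and normal, omission is defensible. Treat adhesion balance as a hypothesis, since it was inferred from just one tissue.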